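Testing for a GPI anchor when a protein splits between Triton X-114 phases

Some aggregation-prone prion protein mutants expressed in mouse N2a cells split between phases in Triton X-114. More than half enters the detergent phase, but a substantial minority stays aqueous, whereas the vast majority of endogenous wild-type prion protein enters the detergent. Reading anchorage from this separation alone would leave you doubting an anchor that these mutants do carry. The split is not diagnostic, and the transmembrane protein LAMP1 reportedly behaves similarly.

After treatment with 3 M guanidine hydrochloride, the mutants enter the detergent phase almost entirely. Aggregation is the likely explanation for the original aqueous pool. Those molecules could carry anchors buried in aggregates, but this is unproven. They could instead be unanchored and enter detergent once guanidine exposes hydrophobic protein segments. You therefore still need to test for cleavage by phosphatidylinositol-specific phospholipase C (PIPLC).

Diluting the guanidine to about 0.5 M is not enough. PIPLC makes no visible difference in that mixture, probably because the remaining guanidine inhibits it. Digestion works after a phase separation has removed most of the guanidine.

For a protein that splits, denature and wash by default. Mix 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% Triton X-114 buffer, separate at 37°C, and discard the aqueous phase, accepting the loss of anything still in it. Dilute the roughly 50 µL detergent phase with 550 µL of 0.1% buffer and let it clear on ice. Incubate matched samples with and without 8 U PIPLC for 2.5 hours at room temperature, then separate again.

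A workable readout is PIPLC-dependent loss from the detergent phase on an immunoblot, supported by a slightly slower-migrating gain in the aqueous phase. Much of the lost signal does not reappear, so this does not give the anchored fraction. Reprobe for an endogenous anchored protein, and if neither shifts, try another wash or fresh enzyme.

Whether denaturation is needed simply to detect an anchor is unproven. Wild-type prion protein enters detergent without it. For other proteins or cell lines, first separate native lysate and digest the detergent phase with and without PIPLC, probing for the same control. If your protein shifts, an anchor is present and you can skip guanidine. If only the control shifts, or a large aqueous pool matters, take the unresolved pool through denaturation, fresh Triton X-114, washout and digestion. Count it as anchored if it enters detergent and PIPLC releases it. Otherwise leave it undecided, because some anchors resist PIPLC.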